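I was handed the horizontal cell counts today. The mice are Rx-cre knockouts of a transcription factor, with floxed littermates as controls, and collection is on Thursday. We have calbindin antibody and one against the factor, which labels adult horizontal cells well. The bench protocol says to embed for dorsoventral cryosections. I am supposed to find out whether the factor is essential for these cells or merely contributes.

That distinction hinges on leftover cells, and Rx-cre could leave some just by missing them. Deletion can be complete nasally yet patchy where our usual sections pass. The evidence is narrow, so I'll first map the factor in an oriented wholemount. On Thursday I must mark the eyes before removal and keep left and right apart. If nasal retina is clear of protein, I'll cut nasotemporally and report nasal counts on their own against matching control fields. I'll also double-label every leftover horizontal cell, since only factor-negative ones would argue against an absolute requirement.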